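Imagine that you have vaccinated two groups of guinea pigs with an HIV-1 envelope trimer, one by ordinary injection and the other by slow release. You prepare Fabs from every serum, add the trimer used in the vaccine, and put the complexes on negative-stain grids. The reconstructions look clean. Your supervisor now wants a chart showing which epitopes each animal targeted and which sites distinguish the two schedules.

You might think the vaccine trimer must reveal everything, since it raised these antibodies. But an antibody can be able to bind and still fail to show up in a reconstruction. Responses at conserved gp41 sites, such as the fusion peptide, sometimes appear only when you offer the same Fabs a related trimer. Perhaps strain-specific competitors drop away, or perhaps fewer trimers fall apart. Neither explanation is established, and we have no reliable miss rate.

So give every guinea pig two tubes. One gets the vaccine trimer, and the other gets a stable, native-like relative that the animals never saw but their sera recognize. Treat them alike and image similar numbers of particles.

Now draw three columns per animal: first probe, second probe and either probe. That last column is your minimum repertoire. You need both probes, because the relative can miss gp120 responses. Compare the schedules in all three columns, repeat the vaccine complex to gauge sampling noise, and check important blanks by competition. Label those blanks "not detected with these probes."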